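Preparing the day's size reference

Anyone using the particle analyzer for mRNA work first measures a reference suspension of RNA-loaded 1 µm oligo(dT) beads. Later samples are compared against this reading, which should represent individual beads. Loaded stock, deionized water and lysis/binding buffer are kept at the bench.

1. Dilute into Tris buffer with 0.5 M LiCl and 1% SDS, because loaded beads stay around 1.1 µm there despite the salt.
2. Never assume water gives individual beads. Although electrostatics favors it, 3–6 µm clumps can form within minutes under vigorous stirring, growing larger in more concentrated suspensions.
3. Break up storage clumps by probe sonication for one minute at about 50 kW/m³ in 0.4 L.
4. Measure immediately and every five minutes while stirring, and check by microscope, since other bead products may behave differently.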